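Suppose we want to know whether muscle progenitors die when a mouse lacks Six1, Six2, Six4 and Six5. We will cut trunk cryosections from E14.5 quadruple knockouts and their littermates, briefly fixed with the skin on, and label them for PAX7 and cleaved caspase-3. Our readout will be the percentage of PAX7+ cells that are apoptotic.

Look first at your denominator. Citrate retrieval that works in littermates can miss PAX7+ cells in these mutants, while cold acetone reveals them. That is only anecdotal, but an unseen cell never gets scored. So dissect and fix both genotypes identically. On neighboring sections, compare citrate, acetone (10 minutes at −20°C, then 10 minutes of air-drying) and both together, with no-primary controls. Call a blank section empty only if an independent progenitor marker agrees. Then score apoptosis in both genotypes with whichever treatment reveals the most specifically stained nuclei, keeping citrate if it ties.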